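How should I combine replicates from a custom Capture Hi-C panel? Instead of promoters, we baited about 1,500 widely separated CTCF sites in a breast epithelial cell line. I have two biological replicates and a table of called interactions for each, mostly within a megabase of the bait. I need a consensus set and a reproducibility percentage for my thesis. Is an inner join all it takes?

Match calls that share a bait and have other ends close together, starting with a 20 kb tolerance. Your dispersed baits face the same sparse sampling as promoter baits, so a recurring loop often gets called a few fragments away. An inner join throws it out.

After excluding trans and bait-to-bait pairs, record each call's distance to the closest call for that bait in the opposite replicate. Adjust the tolerance using a histogram of those distances, then keep calls supported in both replicates. Give both the exact percentage and the higher, tolerant one, and say what you divided by.

Name your caller too. Exact agreement can be below a tenth with ChiCMaxima and around half with GOTHiC, and the more consistent list is not necessarily the more accurate one.

Results are mixed between groups, so verify this on your panel by superimposing quantile-normalized, smoothed bait profiles and looking for shared peaks beneath offset calls. A 20 kb match cannot identify one particular enhancer or CTCF site, and this approach would not suit a tiled panel.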